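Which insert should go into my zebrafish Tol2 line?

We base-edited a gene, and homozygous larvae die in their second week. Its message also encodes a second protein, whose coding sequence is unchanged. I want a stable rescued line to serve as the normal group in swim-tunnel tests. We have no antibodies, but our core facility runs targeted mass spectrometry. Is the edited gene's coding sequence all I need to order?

Order both coding sequences in their native arrangement, preferably behind a promoter that has already rescued. Sequencing tells you that the second protein is spelled correctly, but says nothing about how much is made. Your edit could affect the lifetime or translation of the entire message. Fish given only the edited gene might grow up yet swim weakly, making impaired fish look normal beside them.

Mass spectrometry will do for the check. Collect independent pools of wild-type, mutant and rescued larvae before deaths begin. Divide the signal from peptides unique to the second protein by that from stable reference proteins, then divide by the same ratio in wild type. A shortfall that remains with a single-gene insert and disappears with the full insert shows that the edit affects both.

Count deformed fish before selecting swimmers, and compare swimming with wild-type siblings. Test dosage in wild type carrying zero, one or two copies, controlling for insertion site.

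This precaution rests on limited fly evidence, so let your measurements decide whether a single gene would suffice.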